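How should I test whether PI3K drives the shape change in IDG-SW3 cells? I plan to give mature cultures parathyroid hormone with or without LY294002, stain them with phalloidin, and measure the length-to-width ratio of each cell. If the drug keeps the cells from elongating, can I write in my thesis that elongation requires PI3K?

Not from that alone. In these cells LY294002 blocks hormone-induced elongation, but the more selective PI3K inhibitor wortmannin does not, so your conclusion would depend on which bottle you picked.

Run these chemically unrelated drugs side by side, titrating LY294002 up to 25 µM and wortmannin up to 1 µM. Replenish the wortmannin, and check phospho-Akt early and late. If that signal persists or returns, fix the dosing. Once both drugs keep it down, suspect an off-target if only LY294002 stops elongation, and write "requires PI3K" only if both do.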